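A cytometrist would naturally assume that leaving out an antibody shows the background for its stain. But mast cells in marrow cultures take up antibodies regardless of target, probably through their granules. I'd only see that false signal by adding a matched, irrelevant antibody.

My other reading concerns a truncated ubiquitin ligase, HUWE1. It can make product when supplied with a partner protein incapable of passing it ubiquitin, yet makes none without the partner. The reason is unknown, but omission makes a dead protein look active.

Both blanks take away more than the property being tested.

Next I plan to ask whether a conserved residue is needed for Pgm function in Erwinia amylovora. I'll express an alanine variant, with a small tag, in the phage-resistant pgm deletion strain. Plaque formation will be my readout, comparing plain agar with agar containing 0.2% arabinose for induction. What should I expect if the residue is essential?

My blank also takes away too much. Arabinose is my antibody or partner protein, and expression is only one of its effects. I could get plaques with a dead enzyme and wrongly call the residue dispensable.

So I can't count on resistance. Arabinose alone makes this deletion strain susceptible to certain phages, without an apparent metabolic detour or measurable exopolysaccharide recovery. I'll titer my phage on strains carrying empty vector, the variant and normal pgm, with and without inducer. A dead variant should match the induced empty vector. If that control is already fully sensitive, I'll move both genes to the native promoter.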